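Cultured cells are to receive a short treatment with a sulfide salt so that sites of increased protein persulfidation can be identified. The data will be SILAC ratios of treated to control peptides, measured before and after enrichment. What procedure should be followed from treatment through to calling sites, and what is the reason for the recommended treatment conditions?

**Check induction first.** Run vehicle, the salt and a Na₂S₄ positive control through your own cells and assay. In HEK293 cells, 200 μM NaSH or Na₂S for 30 minutes measurably elevates almost no sites. Na₂S₄ at that dose and time elevates nearly all quantified sites. Purified enzyme activity cannot replace this check, as it can order donors differently.

**The cause is unsettled.** Polysulfide reacts directly with reduced thiols, while sulfide requires an oxidation step. That chemistry is established, but it is only a possible explanation for the flat response. The dose or timing might instead miss the rise. Results also differ between labs: salts increase total persulfidation in several other cell types after 1 to 24 hours, and the reason for the difference is unknown. Proteome-wide site responses to the salts under other conditions aren't established.

**Measure the sites as follows.**

1. Stop the treatment with trichloroacetic acid, then label denatured proteins with iodoacetyl-biotin.
2. Combine the SILAC partners, digest them and reserve unenriched material.
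3. Bind the peptides to streptavidin, release them with TCEP and alkylate. Release strips the extra sulfur, making identification indirect.
4. Drop cysteine-free peptides from the eluate data. Judge by ratios, because many putative persulfides appear without treatment.
5. Divide each ratio by the median for non-cysteine peptides in the unenriched material. Centering the eluate would remove a general rise.
6. For the final list, require quantification in three of four label-swapped replicates, at least a 1.3-fold increase, and a one-sample t-test p ≤ 0.05.

**Act on the pilot.** When both donors fail, examine reagents, enrichment and normalization. When only polysulfide succeeds, small or rare-protein responses to sulfide remain possible, so try other doses and times or a total persulfidation assay. Choose polysulfide if you only need susceptible sites, which may differ from endogenous H₂S targets. When the salt succeeds, note that its trace polysulfide could be responsible, and continue with it.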